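It is easy to read the effects of anti-Ly6G antibody as proof of what neutrophils do, since it is the standard way to remove them from mice. In allergic lungs, though, many eosinophils also carry Ly6G. They can disappear too, probably by direct depletion, and their contribution is then misassigned.

The general point is that a marker earns its reputation among the cells that someone has examined. In another tissue, a tool aimed at that marker acts on whichever cells happen to have it. Your project brought this to mind.

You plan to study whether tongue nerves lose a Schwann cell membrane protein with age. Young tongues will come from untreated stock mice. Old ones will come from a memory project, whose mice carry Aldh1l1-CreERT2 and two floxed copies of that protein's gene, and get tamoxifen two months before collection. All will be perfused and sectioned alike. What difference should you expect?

Those old mice come with a tool chosen for its action in the brain, and you will be examining another organ. The driver is your antibody, astrocytes are your neutrophils, and the glia of the tongue could be your eosinophils. If they lose the gene, you will mistake an engineered loss for aging.

There is direct reason to expect this. Aldh1l1 is found in S100-positive tongue Schwann cells, and the driver can reduce a floxed protein in tongue nerves. Expect weaker staining in the old group even if age does nothing, though the size of the drop in healthy tongue is unknown. Ask for the project's tamoxifen-treated Cre-negative littermates, and compare them with young Cre-negative mice of the same background, dosed alike. Before using any Cre-positive tongues, measure their glial staining against those littermates, averaging within each mouse.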